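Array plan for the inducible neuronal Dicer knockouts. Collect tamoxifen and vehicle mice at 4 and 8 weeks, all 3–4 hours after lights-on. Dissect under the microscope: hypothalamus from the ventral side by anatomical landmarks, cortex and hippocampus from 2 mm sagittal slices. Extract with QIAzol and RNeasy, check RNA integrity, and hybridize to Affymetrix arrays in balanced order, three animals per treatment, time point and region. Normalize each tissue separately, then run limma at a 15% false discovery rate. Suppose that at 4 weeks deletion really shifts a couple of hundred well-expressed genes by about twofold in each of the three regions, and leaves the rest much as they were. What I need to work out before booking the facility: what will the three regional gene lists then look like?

My first thought is that three animals per group could give very different power in different regions. A hypothalamus cut by landmarks includes variable amounts of neighboring tissue, and hippocampus can carry choroid plexus. Could that noise empty those two lists and leave an apparently cortical response?

I can put rough numbers on it. Twofold is one log2 unit, and well-expressed genes in matched mouse brain samples typically have a between-animal standard deviation of roughly 0.1 to 0.2. With three against three, the standard error is about 0.08 to 0.16, giving t values of about 6 to 12. With 200 real changes among some 20,000 genes, a 15% false discovery rate puts the cutoff near p = 0.0015. Given limma's borrowing of variance across genes, that needs a t of roughly 4 to 5, which most of these genes clear.

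To lose most of a list, I'd need standard deviations of about 0.3 to 0.4 across the responding genes. Dissection can do that to sharply localized transcripts, such as hypothalamic neuropeptides or choroid plexus markers, but is unlikely to do it to a couple of hundred well-expressed genes generally. Fixed collection time, RNA checks and balanced hybridization limit the other noise.

I also wonder whether normalization could absorb the response. With only about 1% of genes moving and the rest stable, its assumptions hold, so that worry goes away.

I therefore expect substantial lists in all three regions at 4 weeks, each roughly 150 to 250 genes, containing most of the true changes and up to about 15% false entries on average. Hypothalamus and hippocampus may run somewhat shorter, but the response should not look cortex-specific. Even shared responses will overlap imperfectly at the cutoff, so I'd compare fold changes before calling any gene regional. For effects of this size, I'd book the facility as planned.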